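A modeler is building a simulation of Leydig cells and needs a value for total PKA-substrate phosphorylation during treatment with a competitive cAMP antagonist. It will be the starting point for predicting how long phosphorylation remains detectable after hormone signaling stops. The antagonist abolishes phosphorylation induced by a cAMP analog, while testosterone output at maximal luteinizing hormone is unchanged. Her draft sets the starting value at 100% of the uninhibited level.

Let aᵢ be the hormone-evoked phosphorylation in PKA pool i, and wᵢ its weight on a blot. The total increase is B = Σwᵢaᵢ. Suppose testosterone output depends on one pool and plateaus once a₁ exceeds a threshold t.

Unchanged output then establishes only that a₁ still exceeds t. Every term in B could have fallen, so 100% does not follow.

The analog result shows that the antagonist reaches PKA. Because it competes with cAMP, it should suppress pools where cAMP is modest and spare those where cAMP is abundant. Summing them gives the expectation 0 < r < 1, where r = B(antagonist)/B(control).

She should measure r from basal-subtracted hormone blots, alongside an analog dose matched for phosphorylation, and start the simulation at rB(control). With first-order decay at an unchanged rate k, the signal reaches the detection limit ln(1/r)/k earlier than her draft predicts, provided it starts above that limit.

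Local saturation is inferred from limited work in another cell type, so she should simulate a broad range of r until it is measured.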